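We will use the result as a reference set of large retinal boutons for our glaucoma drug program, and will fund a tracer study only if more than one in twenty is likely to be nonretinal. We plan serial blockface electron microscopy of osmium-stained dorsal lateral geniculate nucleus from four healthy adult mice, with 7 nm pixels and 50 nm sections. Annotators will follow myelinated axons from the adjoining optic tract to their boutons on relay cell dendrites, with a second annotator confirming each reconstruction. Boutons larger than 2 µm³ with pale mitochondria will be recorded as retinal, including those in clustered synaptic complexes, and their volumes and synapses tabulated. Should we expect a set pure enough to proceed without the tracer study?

Large size alone would be a weak identifier in the geniculate, because retinal terminals supply only a minority of its synapses. Most of the others, from cortex, the thalamic reticular nucleus and the brainstem, are small and have dark mitochondria. Inputs from the superior colliculus and parabigeminal nucleus deserve more thought, since they can form sizeable boutons in the mouse dorsolateral shell and their axons can travel with the optic tract. To enter your set, however, one would have to belong to that small minority of tract axons, exceed 2 µm³ and also be scored as having pale mitochondria, which is the characteristic retinal feature. Few should pass all three tests.

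Clustered complexes bring another possible impostor, because interneuron dendrites there contain vesicles, can look pale and contact relay cells. Reports are mixed on how close the resemblance is, but in single sections they could be confused with retinal terminals. They do not connect to myelinated axons from the tract, though, so your reconstructions exclude them.

That protection depends on tracing correctly. A myelinated axon a micrometer wide spans about 140 pixels and 20 sections, and even a 200 nm preterminal branch spans nearly 30 pixels and four sections. Occasional jumps between neighbors are possible, but an error would have to survive the second annotator and land on a large, pale, nonretinal bouton. A branch that is simply lost reduces your yield without reducing purity.

Mitochondrial pallor could also become unreliable if disease or staining altered it. Glaucoma can change mitochondrial appearance, but your reference animals are healthy, and the contrast remains visible in osmium-stained blockface images, with neighboring terminals available for comparison. The size cutoff will omit smaller retinal boutons, which is consistent with a reference explicitly restricted to large ones.

You should expect nonretinal boutons to make up comfortably less than one in twenty. I am quite confident of that, given that continuity with the tract and ultrastructure must agree, so proceed as planned without funding the tracer study.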